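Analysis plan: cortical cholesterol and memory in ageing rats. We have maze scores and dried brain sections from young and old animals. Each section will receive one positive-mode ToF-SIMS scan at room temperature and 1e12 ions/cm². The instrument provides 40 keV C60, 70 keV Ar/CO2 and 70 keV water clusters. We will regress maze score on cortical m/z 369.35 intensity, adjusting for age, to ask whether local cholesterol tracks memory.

The customary choice is Ar/CO2 because it fragments less, but its low yield could leave our cortical predictor mostly noise and hide an association. Harsher 40 keV C60 should give more counts, yet C60's grey-matter performance varies between laboratories. We will therefore begin with water clusters, which enhance ionisation. Before imaging the cohort, we will compare beams on spare sections at matched dose, averaging counts / (dose × area) over five areas each of cortex and corpus callosum. The regression will proceed only once cortical cholesterol is clearly detected.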